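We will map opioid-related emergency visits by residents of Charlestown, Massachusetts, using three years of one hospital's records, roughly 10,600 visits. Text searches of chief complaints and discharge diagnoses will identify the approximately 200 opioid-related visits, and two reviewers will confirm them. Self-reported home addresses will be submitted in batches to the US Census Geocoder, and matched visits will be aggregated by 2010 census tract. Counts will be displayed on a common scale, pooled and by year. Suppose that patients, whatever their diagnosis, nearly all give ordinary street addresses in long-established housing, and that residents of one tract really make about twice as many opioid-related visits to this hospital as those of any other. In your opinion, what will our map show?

Your pooled map should show that tract as the clear leader, with roughly twice the count of the next highest. The yearly maps should usually agree, though less neatly.

The step I would think hardest about is geocoding, because unmatched visits disappear from the map. To erase a twofold lead, the geocoder would have to lose about half of the leading tract's visits while keeping nearly all of the others. That could happen if many patients there had no fixed address, gave post office boxes, or lived on streets too new for the reference files. Your patients nearly all give ordinary addresses in long-established housing, whatever their diagnosis, which is where the Census Geocoder works well. A few typing errors or addresses placed across a tract boundary will shift a few visits and leave the pattern intact.

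The text search may miss some cases, but the same terms and reviewers apply to every tract, so those losses should lower the counts roughly in proportion. Using one hospital and raw counts also suits your question, since you are mapping visits to that hospital.

The numbers are adequate for the pooled comparison. If about 200 visits fall across six tracts, and the other five are similar to one another, you would expect roughly 57 in the leading tract and 29 in each of the rest. That gap will be obvious on a common scale. In a single year, the counts would be nearer 19 and 10, so ordinary fluctuation will reshuffle the lower tracts and may occasionally bring one level with the leader.

The plan is sound as written. Use the three-year map as the main figure, where it will correctly identify the tract sending you the most opioid-related visits.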